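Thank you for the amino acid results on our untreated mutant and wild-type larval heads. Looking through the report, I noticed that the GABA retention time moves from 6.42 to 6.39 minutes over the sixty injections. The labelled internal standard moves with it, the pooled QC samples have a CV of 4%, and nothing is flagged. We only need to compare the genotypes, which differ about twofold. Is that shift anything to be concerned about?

No, that shift is nothing to worry about. A change of 0.03 minutes is under two seconds, or about 0.5% of the retention time, which is ordinary drift over sixty injections as column temperature and mobile phase composition vary slightly.

The labelled standard moving with GABA supports the peak being correctly identified throughout, and a QC CV of 4% is very small beside a twofold difference. You can go ahead with the genotype comparison using the values as reported.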